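A haematologist might assume that blood keeps well on a gentle mixer. Yet in citrate tubes the platelets steadily clump, and after three hours a normal count can look low, having fallen by nearly a third.

Now take thawed, unfixed brain, soaking for weeks in a metal stain that outlines neurons. Kept warm, it digests itself, probably before the stain arrives, and few neurons appear. In both cases the specimen keeps changing, and we blame the donor for what happened during the wait.

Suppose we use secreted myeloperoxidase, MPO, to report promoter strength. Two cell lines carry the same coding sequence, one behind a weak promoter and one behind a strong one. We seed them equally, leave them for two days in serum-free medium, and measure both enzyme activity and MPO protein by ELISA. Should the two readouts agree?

Don't count on it. The dish is our waiting tube, and the enzyme our perishable specimen. Cells and illuminated medium generate hydrogen peroxide, which permanently inactivates MPO while leaving it visible to the ELISA. Activity will understate output, differently in each line, and the weak promoter will probably look weaker than it is.

We can't put growing cells on ice, so we remove the peroxide with catalase. Include it throughout culture, in the dark, starting near 0.5 µM and titrating until activity per unit protein levels off in both lines. Renew it daily, and add 50 nM at harvest. Then capture MPO with an antibody and wash, or the catalase will eat the peroxide your assay needs.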